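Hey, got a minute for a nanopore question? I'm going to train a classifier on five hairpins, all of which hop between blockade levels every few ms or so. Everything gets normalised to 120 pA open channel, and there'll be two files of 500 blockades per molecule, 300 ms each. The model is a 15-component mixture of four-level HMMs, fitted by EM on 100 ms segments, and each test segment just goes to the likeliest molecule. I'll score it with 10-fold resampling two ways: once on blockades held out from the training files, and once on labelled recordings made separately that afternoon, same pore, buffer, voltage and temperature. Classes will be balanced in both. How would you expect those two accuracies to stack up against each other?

I'd expect them to come out close. Both tests use unseen blockades from the same pore under the same conditions, with balanced classes, and normalising takes care of small shifts in open-channel current.

The thing I'd wonder about is whether 100 ms catches enough of each hairpin's pattern. With hops every few milliseconds, though, you get roughly 20 to 50 transitions per segment, which is a decent sample. Any accuracy lost to the window would also be lost equally in both tests, so it wouldn't open a gap.

So the two accuracies should be about the same, with perhaps a slight edge for the blockades held out from the training files.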